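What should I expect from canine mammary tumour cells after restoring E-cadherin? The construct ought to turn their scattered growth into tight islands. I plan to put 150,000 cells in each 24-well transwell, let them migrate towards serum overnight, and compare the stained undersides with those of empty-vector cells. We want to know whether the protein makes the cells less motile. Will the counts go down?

They may well go down, but that alone would not show that your cells move more slowly. In C4-2 prostate cancer cells, overexpressing the adhesion molecule L1CAM lowers migration in a dense, long assay and raises it in a sparse, short one. Those cells probably restrain one another when crowded. Your line and molecule may behave differently, so treat a reversal as a risk to check.

Using 8 µm pores, set up 2 × 10⁵ cells per insert for 16 hours beside 2 × 10⁴ cells for a shorter period. Find that period by piloting both lines for an early time with countable migration. Give each protocol its own empty-vector wells, and divide the E-cadherin count by the matching control count.

If both ratios are below one, report reduced migration under both protocols. If they disagree, report both and say that the effect depends on assay conditions. Early counts can also reflect how quickly cells attach, so track single cells before writing that E-cadherin changes individual motility.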